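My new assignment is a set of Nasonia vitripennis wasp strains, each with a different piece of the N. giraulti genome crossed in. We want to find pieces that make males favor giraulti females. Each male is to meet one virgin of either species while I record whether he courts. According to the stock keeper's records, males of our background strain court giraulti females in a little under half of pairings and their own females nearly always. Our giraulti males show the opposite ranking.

Could one piece of genome produce a visible change in this assay? It might not if the males refused donor females outright. When several cues each suffice for rejection, overcoming one leaves the score at zero, and I would need a milder target such as F1 females.

The records settle that question. Our background males already court giraulti females quite often, so a change in attraction should register. The giraulti males' opposite ranking also tells me that these targets capture the species difference. I will use the two pure species as planned.

I will assign half of each strain's males to each target, with the same observation period and courtship criterion throughout. Each strain's score will be the proportion courting giraulti minus the proportion courting vitripennis. Fisher's exact tests, Holm-corrected across strains, will pick out convincing positive scores. Reading those beside the other strains' scores will keep me from confusing general sluggishness with altered preference. Any promising strain gets a repeat with new males, and no hybrid females need to be bred.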